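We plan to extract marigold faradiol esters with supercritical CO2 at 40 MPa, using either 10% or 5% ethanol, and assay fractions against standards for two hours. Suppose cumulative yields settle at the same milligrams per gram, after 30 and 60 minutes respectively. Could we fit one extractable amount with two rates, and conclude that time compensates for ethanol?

Sharing a parameter is risky when its true values differ, because the other parameters must cover the difference. Similarly, rigid signal shapes in fat NMR can produce an absent crystal form, probably because its term collects the misfit.

In extraction, the trouble requires the weaker fluid to have a lower plateau, which the fit then mistakes for slowness. That happens in some labs' experiments and not in others, so it needs checking against the weaker condition's own curve.

Your supposed result is that check: both curves level off at the same absolute yield. So yes, share the plateau, fit two rates, and run this material for 60 minutes with 5% ethanol.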